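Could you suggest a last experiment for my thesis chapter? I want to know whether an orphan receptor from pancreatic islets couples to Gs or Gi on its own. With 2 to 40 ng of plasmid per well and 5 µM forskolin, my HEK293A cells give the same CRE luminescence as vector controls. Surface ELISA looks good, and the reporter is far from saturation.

Most people would add more plasmid, but if your receptor activates both pathways, that strengthens two opposing signals and the curve may stay flat. Change the background instead. Titrate at 0, 5 and 50 µM forskolin, adjusted to your cells' forskolin curve, and divide by matched vector wells. Stimulation at zero turning into suppression at the top suggests dual coupling. Then disable each arm at the middle concentration. A rise above vector under pertussis toxin points to hidden Gs activity. Suppression emerging in Gαs/olf knockout cells supports Gi, provided forskolin still gives a usable window there.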